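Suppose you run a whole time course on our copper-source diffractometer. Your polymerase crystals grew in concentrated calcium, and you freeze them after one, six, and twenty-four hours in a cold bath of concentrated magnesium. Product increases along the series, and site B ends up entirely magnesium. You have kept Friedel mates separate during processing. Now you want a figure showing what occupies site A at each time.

Fit calcium and magnesium together at site A in every dataset, including the last. It is tempting to make that final crystal your pure magnesium reference, but a day without calcium in the bath can leave roughly 70-80% calcium in the site.

Why doesn't the rising product curve reassure us? It is a running total, whereas each metal occupancy is a snapshot. And site B keeps its own schedule, possibly because its metal travels with the nucleotide.

Start each fit at seven parts calcium to three parts magnesium. Allow at most one ion in total, match the B-factors roughly to the surrounding ligands, and let product and site B refine separately. Then change the starting ratio and see whether the answer holds.

Your copper source helps, because at its wavelength calcium gives far more anomalous signal than magnesium. Calculate that map, but believe a missing peak only if you can see phosphorus or sulfur. We know little about how widely this retention occurs, and your enzyme may exchange completely, so plot the approximate occupancies your data support.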